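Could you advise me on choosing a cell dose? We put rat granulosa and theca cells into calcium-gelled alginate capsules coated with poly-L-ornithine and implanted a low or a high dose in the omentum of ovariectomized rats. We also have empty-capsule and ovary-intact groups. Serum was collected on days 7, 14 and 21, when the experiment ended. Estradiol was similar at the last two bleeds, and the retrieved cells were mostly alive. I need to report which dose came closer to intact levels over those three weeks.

Most people would begin by comparing estradiol among the groups at each bleed, and that is the right choice here.

Plot every rat's values, then fit a mixed model with group, day and their interaction as fixed effects and rat as a random effect. Confirm that each dose raises estradiol above the empty-capsule level. Then report each dose's difference from the intact group with a confidence interval, and pick the closer one if the data separate them.

Extra care becomes necessary when calcium-gelled capsules stay in an animal well beyond a month. From roughly day 40-60, estradiol can slip despite steady progesterone, suppressed gonadotropins and living cells, possibly because the gel calcifies. Your experiment and your question both end at day 21, well before that window, so you need neither a strontium-gelled comparison nor any allowance for late loss.

State your conclusion as a three-week result. Laboratories disagree about how well calcium gels perform later, so if you ever extend the work, check by measuring estradiol weekly through day 90.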